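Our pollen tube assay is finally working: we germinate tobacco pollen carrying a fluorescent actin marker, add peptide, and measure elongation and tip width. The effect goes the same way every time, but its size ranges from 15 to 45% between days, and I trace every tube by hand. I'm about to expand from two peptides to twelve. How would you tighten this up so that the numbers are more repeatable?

I'd standardise the pollen and timing first, then run a reference peptide every day, since the spread probably comes more from the biology than your tracing.

1. Pool pollen from many flowers, dry it and freeze single-use aliquots at -80 °C. Rehydrate for 30 minutes in a humid chamber.
2. Fix pollen density, medium batch, MES-buffered pH, temperature and germination time. Set a rejection threshold for control growth beforehand.
3. Keep single-use peptide aliquots in low-binding tubes, as adsorption changes the dose.
4. Measure growth rate in the same tubes for 10 to 15 minutes before and after addition, which removes variation in germination time. Use brightfield and skip very bright expressers, since actin markers can slow growth.
5. Include vehicle and a near-maximal dose of your reference on every plate, randomise positions, and express effects relative to both. Aim for 20 to 30 tubes per peptide on at least three days, treating days as replicates.
6. Replace tracing with tip tracking, using ilastik masks and a Fiji macro. Measure width a fixed distance behind the apex, such as 5 µm, and validate against your hand traces.

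Before scaling up, run a dose series of your two peptides on three days. If your usual dose sits on the steep part of the curve, compare peptides by EC50 instead.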